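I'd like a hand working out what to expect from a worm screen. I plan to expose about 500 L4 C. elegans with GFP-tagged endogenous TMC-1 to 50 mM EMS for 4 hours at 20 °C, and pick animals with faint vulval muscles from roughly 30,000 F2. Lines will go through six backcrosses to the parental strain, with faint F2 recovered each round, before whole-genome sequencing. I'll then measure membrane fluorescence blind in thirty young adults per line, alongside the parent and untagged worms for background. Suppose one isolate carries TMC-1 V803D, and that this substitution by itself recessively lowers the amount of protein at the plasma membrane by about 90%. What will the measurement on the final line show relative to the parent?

Recovering faint F2 after each backcross selects V803D homozygotes, so the final line should be homozygous and show the full recessive effect.

EMS also leaves hundreds of other variants per genome, so could one of those account for the dimness? Six backcrosses leave an unselected, unlinked variant with roughly a 1 to 2% chance of persisting. A few will remain, along with some closely linked to tmc-1, but to change your measurement one would have to affect TMC-1 abundance or trafficking appreciably, which very few random variants do. More decisively, you have specified that V803D causes the 90% loss on its own, so no second mutation is needed to explain the phenotype. Your selection also works against retaining a suppressor.

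Raw intensities will show a somewhat smaller drop because they include autofluorescence, so subtract the untagged value from both strains. Thirty animals per line should easily resolve a difference this large. The final line should show about 10% of the parent's background-corrected membrane fluorescence, a roughly tenfold reduction.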